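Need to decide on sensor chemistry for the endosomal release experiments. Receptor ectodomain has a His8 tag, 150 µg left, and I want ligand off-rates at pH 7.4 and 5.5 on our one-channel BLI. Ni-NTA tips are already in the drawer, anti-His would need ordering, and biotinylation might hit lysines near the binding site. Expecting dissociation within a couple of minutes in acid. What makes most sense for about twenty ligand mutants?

I'd start with the Ni-NTA tips you have. His capture weakens at pH 5.5, but with a His8 tag and dissociation within a couple of minutes, receptor loss may well be small enough to subtract. An hour's pilot will tell you.

Load receptor at 10 to 20 µg/mL to about 0.5 to 1 nm, let it settle at pH 7.4, then move it into pH 5.5 for five minutes without ligand. Try both the tube and the 4 µL drop, since acid leaching can nearly stop in a drop, probably because released protein rebinds. Use MES rather than citrate, which chelates nickel, and match the salt and 0.02% Tween 20 between buffers. If the loss is reproducible and below roughly 10% of your expected ligand signal over the fitting window, carry on. Also check that the ligand doesn't bind an unloaded tip, and remove any His tag it carries.

For each mutant, associate at pH 7.4 at around ten times the KD, then dissociate at either 7.4 or 5.5 in separate runs. One concentration in duplicate is enough for off-rates. Dissociate in the tube to limit ligand rebinding and evaporation, subtract a receptor-only run with the same pH switch, and exclude the first few seconds of buffer jump. Slow pH 7.4 off-rates may need 10 to 15 minutes or more. Run wild type at the start and end of each day.

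If only the drop passes the pilot, run the acid dissociation and its reference in fresh drops for under five minutes. Ligand may rebind there too, so check that the wild-type off-rate holds at half the receptor loading and roughly matches the subtracted tube value.

Load from the 4 µL drop, which uses under 0.1 µg each time, so you can afford fresh receptor for every run. Tips can be stripped with 10 mM glycine at pH 1.7 and recharged with 10 mM nickel chloride.

If neither position works, or the mutants you care about release slowly in acid, switch to streptavidin tips. Biotinylate about 25 µg at roughly one NHS-biotin per receptor, desalt, and compare wild-type kinetics with Ni-NTA at pH 7.4. Such light labelling usually leaves most binding sites intact. I'd order anti-His only if labelling harms binding, since it needs the same acid test.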